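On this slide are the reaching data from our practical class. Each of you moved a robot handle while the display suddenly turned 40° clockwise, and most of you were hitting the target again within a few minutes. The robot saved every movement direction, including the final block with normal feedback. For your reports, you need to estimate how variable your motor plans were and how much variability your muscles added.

A two-rate model with fixed variances can match your average curve beautifully while blaming muscles for variable plans. The fast process appears noisier when its state, x_f, is large. So give it planning variance s² + κ²x_f², and maximize the likelihood for each person.

This is not settled, so also fit a rival whose execution variance grows with the previous error squared. AIC may barely separate them. Plot the moving lag-one autocovariance of deviations from the noise-free fit, averaged over the class, beside both models' simulations. An early rise favors persistent planning noise, whereas a dip favors execution noise being corrected.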